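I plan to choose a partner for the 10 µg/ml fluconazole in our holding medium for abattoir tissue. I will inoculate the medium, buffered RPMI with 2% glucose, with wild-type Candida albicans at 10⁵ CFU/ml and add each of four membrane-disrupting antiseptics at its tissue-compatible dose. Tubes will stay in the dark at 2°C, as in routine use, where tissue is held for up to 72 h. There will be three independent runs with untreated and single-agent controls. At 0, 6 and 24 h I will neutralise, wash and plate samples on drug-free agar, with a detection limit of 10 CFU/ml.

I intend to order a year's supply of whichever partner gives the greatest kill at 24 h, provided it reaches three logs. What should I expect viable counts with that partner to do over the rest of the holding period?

My last sample is at 24 h, which leaves 48 h of holding unobserved. In a warm culture, a three-log kill could easily reverse over that interval as the antiseptic was used up and survivors multiplied through the fluconazole. RPMI with 2% glucose would certainly feed them. But these tubes stay at 2°C, where C. albicans should barely divide, if at all. Regrowth needs division, as does the expansion of a resistant subpopulation, so neither is a realistic concern here.

Longer exposure need not give proportionally more kill, though. Antiseptic binds to cells and debris, the most susceptible cells die first, and cold membranes may be harder to disrupt. I should expect the curve to flatten, and cannot extrapolate three logs at one day to nine at three. Even complete loss of the antiseptic should only leave the count where it was.

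The cold also changes what I can credit to fluconazole. It depletes ergosterol as cells make new membrane, so it will probably contribute little. I expect the combination to resemble the antiseptic alone, which the single-agent controls will show. That would rule out calling it synergy, but would not spoil the choice of partner.

Could the 24 h count be falsely low? Neutralising, washing and plating on drug-free agar deal with carryover. Injured cells might regain the ability to form colonies, but repair should be slow at 2°C with antiseptic still present. A three-log kill leaves 100 CFU/ml, tenfold above my detection limit, so the threshold is measurable, although small apparent rises near the limit will be counting noise. A slower agent might catch up by 72 h, but tissue is often removed sooner, so early kill is the more useful property.

I expect counts in this medium to stay at about their 24 h level or drift lower through 72 h, possibly below detection. I am confident there will be no meaningful rebound, and less sure of any further kill. I will run the comparison as planned and order the best partner if it reaches three logs.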